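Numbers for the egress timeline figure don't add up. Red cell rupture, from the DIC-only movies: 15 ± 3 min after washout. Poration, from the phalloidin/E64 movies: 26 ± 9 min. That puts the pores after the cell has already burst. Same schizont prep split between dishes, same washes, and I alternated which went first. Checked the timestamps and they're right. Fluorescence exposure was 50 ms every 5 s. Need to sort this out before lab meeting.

My best bet is the E64. Besides blocking red cell rupture, it can delay vacuole rupture and poration, roughly doubling their time from washout and widening the spread. Your two numbers therefore aren't on the same clock, and the cells scored for poration never burst at 15 min. Not every lab sees this delay, so confirm it in your own prep.

The quickest check is to score vacuole rupture in both sets of existing movies, using DIC if you recorded it alongside phalloidin. If that is also about 10 min late in the phalloidin dishes, egress itself is delayed (E64, or 1 or 3 below). If it is on time, look at 2, or at an effect of E64 on poration alone.

1. Light is slowing the cells. Schizonts are very sensitive to blue light, and even 50 ms every 5 s adds up at high intensity. Turn the power down, bin 2 × 2 and take fluorescence every 15 to 30 s. An unexposed field in the same dish should be further along at 20 min if this is the cause.

2. The phalloidin signal lags behind poration. It has to enter and accumulate on actin, so a dim signal crosses your threshold late. Rescore at the first sustained rise above background, and compare with the loss of red cell contrast in DIC. If the lag is large, use more phalloidin.

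3. Solvent or handling is changing the timing. Phalloidin stocks are often in methanol or DMSO, so match the solvent across dishes and prewarm the complete mix. E64 also keeps late cells available for scoring, so use the same observation window for both sets.

To separate E64 from light, split one prep four ways, with and without E64 and with and without excitation, keeping phalloidin in all four. Compare vacuole rupture times throughout.

For the figure, measure poration and rupture in the same cells without E64, aligned to vacuole rupture. Pores may precede bursting by only seconds, so use short, fast acquisitions once cells round up. If you can't resolve poration, give rupture time as its upper bound. For lab meeting, show the current numbers as separate experiments, and don't rescale the E64 times.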